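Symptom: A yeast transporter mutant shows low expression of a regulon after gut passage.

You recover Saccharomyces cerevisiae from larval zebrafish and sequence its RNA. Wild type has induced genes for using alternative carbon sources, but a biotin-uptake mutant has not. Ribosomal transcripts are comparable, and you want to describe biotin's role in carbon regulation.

Concluding that biotin controls these genes could mistake a general shutdown for specific regulation. Ribosomal read proportions can remain normal without new synthesis. First induce an unrelated, culture-validated fluorescent reporter in both strains inside the fish, soon after entry and at the sequencing time. Include vehicle controls and viable counts, and compare the fractions of cells responding. If living mutants lose their early response while wild type retains it, they are quiescent. If both respond late, investigate regulation. The precedent is one bacterium in macrophages, so yeast needs this direct check.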